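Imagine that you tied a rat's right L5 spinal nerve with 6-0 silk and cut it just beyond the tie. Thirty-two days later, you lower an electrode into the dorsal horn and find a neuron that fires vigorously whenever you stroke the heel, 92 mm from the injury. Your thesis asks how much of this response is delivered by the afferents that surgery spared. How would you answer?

Most of you will say all of it. But L5 axons can emerge just above the silk, travel around it and enter the sciatic nerve again. Conduction can return by two weeks. For the earliest skin arrival, divide distance by 4 mm/day. Here that gives about 23 days, and you waited 32.

So look at the ventral face of the tie through a dissecting microscope. Young regrowth is translucent and easily overlooked, and it only whitens later.

Now comes the step that matters most. Measure the heel response, free the stump, and cut through it and everything growing from it at the original injury. Then measure again. Finish by cutting the L5 dorsal root centrally, teasing most of it into filaments 30–50 µm thick, and verifying that sciatic stimulation activates none of them. Only then can you assign the surviving response to spared afferents.

Be careful with the difference between your two measurements, though. Your cut can also remove spontaneous L5 activity, so a smaller response may partly reflect a less excitable cord.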